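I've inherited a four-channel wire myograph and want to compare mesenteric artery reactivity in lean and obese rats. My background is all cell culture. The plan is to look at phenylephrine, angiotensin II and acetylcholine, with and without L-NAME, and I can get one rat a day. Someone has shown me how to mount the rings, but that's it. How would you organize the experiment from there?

Run four rings from each rat in parallel, two with vehicle and two with L-NAME, and alternate lean and obese animals across days. Use 2 mm segments of the same branch order, usually second or third, keeping spares in cold Krebs.

Equilibrate for 30 minutes at 37°C in Krebs gassed with 95% oxygen and 5% CO2. Then normalize each ring using the software's stepwise stretch routine, setting it to 90% of the circumference it would have at 100 mmHg. This makes different-sized vessels comparable. Wake them with two or three exposures to 60 mM potassium Krebs, washing between. Check the endothelium with 10 µM acetylcholine on a phenylephrine contraction. Lean rings should relax by about 80% or more, but don't impose that cutoff on obese rings, since you could discard your effect. Practice on spare lean tissue until you pass consistently.

Add 100 µM L-NAME or vehicle for 30 minutes, replacing it after every wash. Run phenylephrine cumulatively from 1 nM to 30 µM in half-log steps, waiting for each plateau. Wash and rest for 20 to 30 minutes, then precontract to about 70% of maximum and run acetylcholine from 1 nM to 10 µM. L-NAME rings will need less phenylephrine to reach matching tone. Expect considerable relaxation to survive, because these arteries also rely on endothelium-dependent hyperpolarization.

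Leave angiotensin II until last and run it once per ring, from 0.1 to 300 nM, because it desensitizes rapidly. If pilot curves fade badly, use the peak response to a single 100 nM dose instead. Finish with high potassium to confirm viability. Allow six to seven hours overall.

Report contraction in mN/mm and relative to potassium, and relaxation as a percentage of precontraction. Average duplicate rings and compare pEC50 and maximum with the rat as your n, provisionally eight to ten per group. Calibrate the transducers before your first rat, since the rig may have sat unused.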